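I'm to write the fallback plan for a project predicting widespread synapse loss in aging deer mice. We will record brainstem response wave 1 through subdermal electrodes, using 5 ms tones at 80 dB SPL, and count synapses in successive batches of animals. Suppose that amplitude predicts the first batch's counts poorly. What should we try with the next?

We would have tried the method only under heavy stimulation, where a partial deficit may be hardest to see. Strong inputs can recruit outside contributors, and weaker ones may expose losses more clearly. If remote cochlear regions are propping up wave 1, we could abandon a usable measure and build an envelope following protocol unnecessarily.

In laboratory mice with broad loss, wave 1 at 60 dB SPL rivals the best envelope following response and surpasses both 80 dB and growth slopes, despite variable hair cell function. That makes a softer tone my first experiment, though it is unproven in deer mice.

The next batch would get 60, 70 and 80, with more averaging for faint responses. I'd fit the levels separately, cross-validate by animal, and switch if a lower one beats both 80 and a model that just predicts the mean count.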